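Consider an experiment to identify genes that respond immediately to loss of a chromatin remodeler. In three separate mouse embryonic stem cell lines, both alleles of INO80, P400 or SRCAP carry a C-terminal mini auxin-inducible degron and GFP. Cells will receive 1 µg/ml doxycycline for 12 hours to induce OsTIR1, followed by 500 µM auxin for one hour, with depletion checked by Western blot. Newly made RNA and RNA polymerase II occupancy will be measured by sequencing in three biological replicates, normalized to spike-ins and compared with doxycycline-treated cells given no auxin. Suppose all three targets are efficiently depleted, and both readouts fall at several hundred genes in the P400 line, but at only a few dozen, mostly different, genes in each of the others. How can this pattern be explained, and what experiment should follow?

Your one-hour window is long compared with promoter-proximal polymerase turnover and much histone acetylation turnover, which take minutes to tens of minutes. It is short for secondary responses requiring new protein, and much existing H2A.Z can persist that long after deposition stops.

Auxin at 500 µM could affect transcription itself, but that would produce shared changes. The small, mostly different gene sets in the other lines leave little room for this, or for indiscriminate degradation, to explain hundreds of genes. Loss of P400's own partners is more plausible, since it scaffolds the TIP60 complex. That would affect which activity is responsible, while still showing a requirement for the complex.

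I would read the pattern as a direct, continuous need for P400–TIP60 at several hundred genes, with INO80 and SRCAP having narrower, redundant or slower roles. The weak SRCAP response favours TIP60-dependent acetylation over H2A.Z deposition as the explanation. Next, acutely degrade TIP60 (KAT5) and ask whether the same genes fall, measuring promoter H4 and H2A.Z acetylation, total H2A.Z and partner levels after both depletions. Rescue with wild-type versus ATPase-dead P400 would then separate remodelling from scaffolding.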